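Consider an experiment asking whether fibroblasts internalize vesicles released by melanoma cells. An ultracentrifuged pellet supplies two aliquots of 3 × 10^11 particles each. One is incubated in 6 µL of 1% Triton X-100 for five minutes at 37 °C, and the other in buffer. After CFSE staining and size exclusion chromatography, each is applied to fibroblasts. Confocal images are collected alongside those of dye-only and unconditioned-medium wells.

Six microliters is very little detergent for so many particles. For 100 nm vesicles in 1% Triton, the number of detergent molecules per lipid is about 10^11 × volume in microliters / particle count. Here it is two, which may be marginal.

Incomplete lysis is only one concern. Aggregates, whether pelleted with the vesicles or formed after lysis, also bind CFSE and can elute with them. The treated sample may therefore yield puncta and nearly undiminished fluorescence. Dark dye-only and medium wells cannot rule this out, since neither contains melanoma-derived material.

Pilot larger volumes and longer incubations, then examine treated and untreated eluates for particle number, fluorescence, and appearance under the electron microscope. Persistent bilayers indicate incomplete lysis, whereas fluorescent particles lacking bilayers favor further purification on a density gradient. Evidence is limited and neither remedy is validated, so inspect the eluates again afterward.

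If the fibroblasts remain bright, the control has not tied their signal to intact vesicles. Uptake remains possible, but the supported finding is cell-associated labeled material.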